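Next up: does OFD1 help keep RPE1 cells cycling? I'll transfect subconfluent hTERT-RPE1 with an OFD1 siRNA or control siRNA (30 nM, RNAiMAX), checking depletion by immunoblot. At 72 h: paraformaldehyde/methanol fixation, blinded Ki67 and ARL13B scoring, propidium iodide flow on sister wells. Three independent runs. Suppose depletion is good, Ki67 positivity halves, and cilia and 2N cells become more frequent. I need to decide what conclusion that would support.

Let's put the clocks side by side. RPE1 cells double roughly daily, knockdown takes one to two days, and Ki67 fades over about another day after cycle exit. So 72 hours is long enough to see withdrawal.

Could we run out of space? Three doublings would take a 20% confluent well to confluence, and crowding lowers Ki67 and promotes cilia. But controls should get there at least as soon, which would shrink our difference. To create it, the depleted wells would have to be substantially denser, which is unlikely with equal seeding.

Could the siRNA act through another transcript? The control covers general transfection stress at 30 nM, but neither it nor the blot excludes sequence-specific effects. That limits our certainty, although extra cilia fit OFD1's known role in restraining ciliogenesis at centriolar satellites. A second siRNA or a resistant rescue construct would secure the attribution.

We would read the result as support for OFD1 helping to keep RPE1 cells cycling. More 2N cells alone could mean a longer G1, but halved Ki67 with more cilia points to a shift towards G0-like arrest. It would not tell us whether that arrest is reversible, or whether the cilia cause it or follow it.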